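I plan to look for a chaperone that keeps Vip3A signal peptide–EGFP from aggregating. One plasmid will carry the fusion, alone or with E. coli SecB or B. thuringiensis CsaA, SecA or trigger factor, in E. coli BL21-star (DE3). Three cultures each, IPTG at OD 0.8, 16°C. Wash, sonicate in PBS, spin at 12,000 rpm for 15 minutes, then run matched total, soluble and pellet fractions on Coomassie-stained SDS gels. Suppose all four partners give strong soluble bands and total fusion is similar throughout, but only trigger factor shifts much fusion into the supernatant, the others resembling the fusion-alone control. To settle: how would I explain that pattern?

The pattern would mean that, of these four partners, only trigger factor substantially keeps the fusion out of sedimentable aggregates under your conditions. The likeliest explanation is that it shields the hydrophobic signal peptide, or an early folding intermediate, before neighbouring chains can stick together.

The controls support that reading. Similar total fusion rules out the possibility that trigger factor simply lowers expression enough to avoid aggregation. Strong soluble bands for all four partners show that the other three did not fail through being absent or insoluble, and matched fractions show that fusion has really moved from pellet to supernatant.

The mechanism also makes sense. Trigger factor normally binds at the ribosomal exit tunnel, where it meets an N-terminal signal peptide as it emerges, and it can also hold released chains. SecB mainly binds unfolded mature regions of its clients, so it could leave the signal peptide exposed. SecA recognizes signal peptides but is chiefly a translocation motor, and CsaA may simply bind this substrate poorly.

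Could SecB be protecting the fusion and then losing it by handing it to host SecA? To hide a real benefit, that route would have to send most of the protected protein into the pellet or to degradation. However, Coomassie-level amounts of SecB and fusion should far exceed the host's SecA and export capacity. Any fusion exported in soluble form would still appear in the supernatant, because sonication releases the periplasm too, and substantial degradation would reduce the total band. Handover therefore does not change the interpretation of the SecB result.

I would report that B. thuringiensis trigger factor increases the soluble fraction of the fusion in E. coli at 16°C, whereas SecB, CsaA and SecA give no appreciable improvement. Quantify this as soluble divided by total fusion across the three cultures, and present early shielding as the proposed mechanism.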